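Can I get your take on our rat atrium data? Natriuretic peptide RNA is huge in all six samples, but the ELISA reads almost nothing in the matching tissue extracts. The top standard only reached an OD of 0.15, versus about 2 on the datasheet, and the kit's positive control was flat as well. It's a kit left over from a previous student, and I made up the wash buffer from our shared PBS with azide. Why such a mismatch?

My best bet is the azide in your wash buffer. It inhibits horseradish peroxidase, which most ELISA kits use for detection. With both the standards and positive control flat, the assay has failed, so this plate tells you nothing about your tissue. The RNA result is just what you'd expect from atrium.

Next most likely is that the old kit has a dead conjugate or substrate. A degraded standard is less likely, since it wouldn't explain the control and samples too. Also check the protocol for a missed reagent or wrong dilution, and that you read at 450 nm after stopping, assuming it uses TMB.

For a five-minute check, dilute the conjugate in azide-free buffer and add a few microlitres to 100 µL of substrate. It should turn blue quickly. If it doesn't, try a colleague's working HRP conjugate with your substrate to see which reagent has died. If it does, run just the standards and positive control on two sets of spare strips, washing one with your old buffer and the other with the kit's buffer or fresh azide-free PBS with 0.05% Tween 20. Recovery with the new wash confirms azide. If both stay flat, buy a new kit before using more sample.

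Once the curve works, expect the opposite problem, because atrium contains so much ANP that extracts can be far off scale. Try tenfold dilutions of one extract from 1:100 to 1:1,000,000, then run all six at two dilutions within range. BNP will need less dilution. Atrium stores ANP mainly as the prohormone, so check that the kit recognises that form in rat.

If the extracts still read low against a good curve, spike one with standard. Poor recovery suggests interference or ongoing proteolysis, while good recovery points to loss during extraction. In that case, boil fresh or snap-frozen tissue for ten minutes in 1 M acetic acid, homogenise, spin, and neutralise the supernatant before assaying.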